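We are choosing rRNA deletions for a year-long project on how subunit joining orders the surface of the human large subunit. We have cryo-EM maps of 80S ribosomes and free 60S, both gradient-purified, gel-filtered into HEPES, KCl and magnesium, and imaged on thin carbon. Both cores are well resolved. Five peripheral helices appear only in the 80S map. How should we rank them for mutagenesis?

Establish that joining causes the difference before you order constructs. Gel filtration stripped the sucrose from both samples. Assembled ribosomes reportedly tolerate that, whereas free 60S can lose surface order while keeping a superb core, even on carbon. Identical handling is therefore an inadequate control.

Remake the 60S sample. Dilute the fractions sixfold to 12% sucrose and 90–100 mM KCl, calculating each solute in the buffered diluent as (6 × target − pool)/5. Concentrate directly to about 2 µM, then dilute tenfold into grid buffer just before vitrification, so that 1.2% sucrose remains.

Next, compare both 60S maps and the 80S map at equal particle numbers, filtered to about 6 Å. Strike off helices that recover without a 40S partner, since preparation probably explains them. Rank the rest by their remaining difference from 80S, staying wary of any that share an exposed face.

Support for 1.2% as the best level is slight, so try a somewhat higher one before committing a year to a helix that stays absent.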